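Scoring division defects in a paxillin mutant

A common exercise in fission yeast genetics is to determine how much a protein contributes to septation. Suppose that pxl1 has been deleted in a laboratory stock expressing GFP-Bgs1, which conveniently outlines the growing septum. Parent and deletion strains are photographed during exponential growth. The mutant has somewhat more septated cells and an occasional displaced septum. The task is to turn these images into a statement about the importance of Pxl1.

Subtracting parent from mutant will probably give too small an answer. GFP-Bgs1 partially rescues both ring sliding and septation in pxl1Δ, whereas the parent has no defect to rescue. Mutant rings slide until Bgs1 has made visible primary septum, so a more stable or active enzyme might compensate for weak anchoring. This explanation is unproven.

1. Add untagged wild-type and pxl1Δ strains, and stain all four with Calcofluor White.
2. Measure length L and the distance d from septum to nearest tip. Record the distribution of 100 × (L/2 − d)/L and the fraction above 10%.
3. Tally singly septated and multiseptated cells separately. Expect nearly half of untagged mutant cells to be septated.
4. Report the untagged difference as the effect of deletion.
5. Calculate tagged difference minus untagged difference, with a confidence interval across replicates. Negative values indicate rescue.

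The original images alone establish that Pxl1 contributes, but cannot show that its role is small. Rescue is documented for only one construct, and others may differ. It is also reported for an rng2 mutant lacking IQ motifs, so other ring mutants deserve the same check.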